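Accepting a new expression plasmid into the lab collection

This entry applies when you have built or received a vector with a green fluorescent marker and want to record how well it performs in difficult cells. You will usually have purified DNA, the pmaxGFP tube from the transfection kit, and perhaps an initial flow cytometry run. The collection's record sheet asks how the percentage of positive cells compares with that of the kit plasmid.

1. Check exactly which GFP you have. Even the closely related, nonaggregating TurboGFP yields fewer positives when substituted into pmaxGFP, because dimmer cells are lost in autofluorescence. A direct comparison can therefore flatter the kit.
2. Unless the reporters are identical, move yours into the kit backbone. This is the essential step. Preserve its start context and position in the message, since both affect expression.
3. Transfect your vector (A), the recloned control (B), and pmaxGFP (C) at equal molarity to equalize the copies supplied. Include a nonfluorescent plasmid to define the gate.
4. Repeat in your target cells on different days and form ratios within days, because culture and reagent conditions can move results twofold.
5. Record A/B as vector performance and B/C as the reporter's contribution, for percentage and intensity alike. There is too little evidence to support a standard correction factor.
6. Measure uptake separately, for example by plasmid qPCR on isolated nuclei, before recording poor delivery. A dark cell may still contain plasmid.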